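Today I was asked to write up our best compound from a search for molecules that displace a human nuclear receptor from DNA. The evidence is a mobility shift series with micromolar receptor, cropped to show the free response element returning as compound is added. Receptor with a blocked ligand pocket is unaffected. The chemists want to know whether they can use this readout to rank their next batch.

I need the uncropped images. A compound that merely stops receptor and DNA from precipitating would also restore free probe, and we could end up ranking solubilizers. The blocked pocket offers no reassurance, since either action needs the compound to bind.

With equal probe loaded, I'll express free probe, discrete complex, well signal and smear as fractions of the total in the lane without protein. Whatever remains is missing. Displacement should drain the complex. If the gain comes from the wells or the missing share instead, I'll suspect solubility.

To check that, I'll see whether unrelated DNA disappears too, and compare supernatant signal before and after spinning, with and without compound.

The decision rests on thermophoresis titrations of cleared samples with vehicle, saturating compound and a nonbinding analogue. Heavy losses on spinning would mean lowering the receptor concentration or changing the buffer first. I'll call this displacement only if the fold increase in Kd clearly exceeds replicate error and any analogue effect. Until then, the ranking should wait.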